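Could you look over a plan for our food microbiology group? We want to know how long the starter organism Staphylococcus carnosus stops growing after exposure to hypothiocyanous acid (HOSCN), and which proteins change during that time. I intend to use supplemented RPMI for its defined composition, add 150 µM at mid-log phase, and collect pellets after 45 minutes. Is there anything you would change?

Start with a dose series in LB, and run your RPMI alongside it before collecting pellets. A defined medium sounds safer, but in Staphylococcus aureus COL even 250 µM HOSCN gives no notable delay in supplemented RPMI, whereas roughly 135–250 µM gives a recoverable stall of one to two hours in LB. That unexplained difference is a reason to check S. carnosus, since your plan could leave you with no pause to measure.

Prepare the oxidant with lactoperoxidase just before use, remove the enzyme by filtration, and quantify it by 2-nitro-5-thiobenzoate bleaching. In a 1 cm cuvette, the molar concentration is ΔA412 × dilution factor / (2 × 14,150). At an OD540 of 0.5, give cultures in each medium 0, 94, 136, 176 or 250 µM from that batch. Track density for about four hours, and plate just before dosing and at 45 minutes to catch killing that regrowth would hide.

Commit your protein samples to a condition in which counts hold steady and growth resumes comfortably after the 45-minute mark.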